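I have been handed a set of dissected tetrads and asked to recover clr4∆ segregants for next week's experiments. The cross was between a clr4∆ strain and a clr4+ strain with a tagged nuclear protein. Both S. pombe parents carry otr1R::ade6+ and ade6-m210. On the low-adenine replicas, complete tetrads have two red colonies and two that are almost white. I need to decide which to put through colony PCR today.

My instinct is to take the almost white pair. Is there any reason that the deletion would be some other color?

There would be if ade6-DN/N were in the cross. That allele leaves clr4∆ clearly pink, and I would then suspect a whiter colony of having something else going on, perhaps a chaperone or transcription defect or a silenced pigment gene. But both parents have ade6-m210, so every spore inherits it, along with the reporter. With this allele, clr4∆ should be faint pink to nearly white. The two-to-two pattern also fits a single segregating locus. The ordinary reading stands.

I will pick the pale segregants, run the usual PCR across the deletion junction, and check which ones inherited the tag. One red sibling will serve as the clr4+ control.

Labs have had mixed results with the exact shades, so I will include both parents when I restreak and check that my picks resemble the clr4∆ parent after four days at 30 °C. Then I can freeze the confirmed strains.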